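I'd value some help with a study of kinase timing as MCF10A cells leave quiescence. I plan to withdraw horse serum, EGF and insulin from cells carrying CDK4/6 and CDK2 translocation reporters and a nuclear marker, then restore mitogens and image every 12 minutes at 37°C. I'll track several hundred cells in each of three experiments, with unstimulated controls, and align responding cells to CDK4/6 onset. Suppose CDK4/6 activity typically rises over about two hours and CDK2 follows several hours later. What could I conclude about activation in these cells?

Let's start with what the reporters do besides report. They must move between nucleus and cytoplasm, which adds a lag, but transport takes minutes to tens of minutes. That, plus 12-minute sampling, could blur the rise slightly without creating a gap of several hours. The CDK4/6 reporter can also respond to CDK2, so we should correct its later signal, but the initial rise occurs while CDK2 activity is still low.

Next we have the handling. Changing medium and restoring growth factors can alter cell shape, and hence cytoplasmic-to-nuclear ratios, while illumination can stress cells. A shape artefact should appear soon after feeding and affect both reporters together, which would not give this staggered pattern. Unstimulated wells given the same medium change and imaging will show any drift.

So we can conclude that, in responding MCF10A cells leaving quiescence, CDK4/6 activity builds over about two hours and CDK2 activation follows several hours later. Aligning individual traces keeps variable onset times from smearing that rise. The order fits CDK4/6 phosphorylating Rb, releasing E2F and inducing cyclin E, although showing that CDK2 depends on CDK4/6 would take a timed inhibitor addition. We should also report the fraction responding and the spread of onset times.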